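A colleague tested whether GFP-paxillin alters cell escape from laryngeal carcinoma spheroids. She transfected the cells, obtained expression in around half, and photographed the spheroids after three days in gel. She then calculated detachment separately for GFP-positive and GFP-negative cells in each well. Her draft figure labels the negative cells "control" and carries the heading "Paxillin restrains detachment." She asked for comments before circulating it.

The cells labeled "control" grew inside the treated spheroids. If paxillin-expressing cells prompted them to leave, she could get this same figure from a construct that increases detachment, making her heading backward.

She should grow GFP-only spheroids in their own wells, matched for size and efficiency. For every independent transfection, she should subtract their detached fraction from the paxillin value, first for the total population, then positives against positives and negatives against negatives. The total determines the heading, and the two subgroups show where any change lies.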